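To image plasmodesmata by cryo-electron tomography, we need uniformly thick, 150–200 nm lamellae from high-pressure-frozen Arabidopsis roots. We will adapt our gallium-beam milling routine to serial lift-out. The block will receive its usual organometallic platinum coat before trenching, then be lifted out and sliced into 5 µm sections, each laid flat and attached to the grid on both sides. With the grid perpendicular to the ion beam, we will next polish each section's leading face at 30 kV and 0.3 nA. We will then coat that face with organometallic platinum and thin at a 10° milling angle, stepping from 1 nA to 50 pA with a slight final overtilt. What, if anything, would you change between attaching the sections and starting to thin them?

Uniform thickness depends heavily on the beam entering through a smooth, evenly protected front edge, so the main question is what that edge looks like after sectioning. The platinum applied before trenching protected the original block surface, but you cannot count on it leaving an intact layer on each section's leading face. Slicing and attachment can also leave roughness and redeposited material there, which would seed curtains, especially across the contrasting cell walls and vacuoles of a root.

Your polish will help only if it avoids making curtains of its own, and that depends on what the beam strikes first. In the perpendicular orientation, it strikes the newly sliced top of the section, where no platinum covers the cutting marks or debris. Uneven milling could start there and furrow the whole face, leaving a poor foundation for the coat that follows.

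You might expect 0.3 nA to be mild enough, and first principles cannot settle that. Limited experimental evidence suggests that turning down the current does not reliably substitute for protecting the top. Results vary between laboratories, however, so the benefit is not assured, and the furrowing is a plausible account rather than a proven one.

I would add a thin organometallic platinum layer to the section tops immediately after attachment, starting with about 20 seconds of deposition with the grid perpendicular to the injector. Then polish as you intended, return to the milling angle, and give the faces about 60 seconds of platinum before thinning. Polish two or three trial sections while still bare for comparison, and keep the extra coat in your routine if the capped ones give smoother faces and less streaked lamellae.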